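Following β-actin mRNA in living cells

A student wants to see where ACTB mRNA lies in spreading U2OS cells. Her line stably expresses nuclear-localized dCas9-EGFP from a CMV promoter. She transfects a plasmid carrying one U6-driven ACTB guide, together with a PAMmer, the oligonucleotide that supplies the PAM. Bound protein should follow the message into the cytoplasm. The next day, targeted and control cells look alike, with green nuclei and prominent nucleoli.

Most people would try a new spacer, but that leaves the likely fault in place: there is too little guide for so much dCas9. Unloaded protein gathers in nucleoli, and even an abundant message can go unseen.

Keep the spacer and put six complete cassettes on one plasmid, each with its own U6 promoter, spacer, scaffold and terminator. Add an mCherry marker. Use Gibson assembly with unique linkers, propagate in recombination-deficient bacteria and verify the repeat count.

The CMV line can serve, although Tet-On dCas9 gives less background. With Tet-On, start near 1 µg/mL doxycycline 12 hours before transfection, adjusting until cells without guide have visible nuclei and dark cytoplasm.

Image about 24 hours after delivering plasmid and PAMmer. In about 100 mCherry-positive cells per condition, divide mean cytoplasmic by mean nuclear intensity, subtracting background from both. The ratio should exceed that of a copy-matched non-targeting control. Six is not a proven optimum, so compare one and three copies too. Confirm specificity by smFISH, and check that ACTB RNA and protein levels are unchanged.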